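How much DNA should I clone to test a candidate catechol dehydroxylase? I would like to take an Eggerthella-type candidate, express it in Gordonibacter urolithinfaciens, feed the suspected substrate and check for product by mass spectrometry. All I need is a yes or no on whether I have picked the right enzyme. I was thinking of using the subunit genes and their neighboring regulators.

A quick negative from that construct could make you discard the right enzyme. The Eggerthella lenta dopamine and catechin dehydroxylases both give no activity in this host as subunits plus regulators, and both work once their own accessory genes are added. That requirement hasn't been established for the rest of the family, but several members are active when moved with their accessory sets, so make that your default.

Inspect the whole locus before designing primers. If your candidate lies in a tandem array, look at both ends, since the catechin enzyme uses shared genes at the end of its array.

Take the complete set without filtering it. Annotation would tempt you to drop a helicase-domain gene and a hypothetical gene that the dopamine enzyme needs. Selecting by substrate induction would lose the catechin set, which is constitutive. Stay with your candidate's own cluster, too, because the catechin set cannot support the dopamine enzyme.

Put the subunits, regulators and entire accessory set into your first plasmid, and base your answer on product formation compared with the donor and an empty-vector control.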